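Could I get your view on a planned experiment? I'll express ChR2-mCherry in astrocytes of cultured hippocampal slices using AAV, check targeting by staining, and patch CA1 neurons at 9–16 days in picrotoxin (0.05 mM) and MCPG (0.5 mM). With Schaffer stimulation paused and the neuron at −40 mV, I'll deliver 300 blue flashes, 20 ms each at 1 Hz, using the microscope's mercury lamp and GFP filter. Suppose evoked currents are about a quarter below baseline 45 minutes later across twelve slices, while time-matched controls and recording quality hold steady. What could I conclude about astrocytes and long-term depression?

The inference depends on the flashes acting through astrocytic ChR2, so direct heating or photodamage deserves consideration. Total illumination is only six seconds over five minutes, a 2% duty cycle. At roughly 1–10 mW/mm², typical of filtered lamp illumination, warming in a perfused slice should be a small fraction of a degree and vanish quickly. Depression lasting 45 minutes would require far greater heating or appreciable photochemical injury, which is unlikely with this dose and stable recordings. Illuminating mCherry-only slices would confirm the point.

Neuronal ChR2 expression is another possibility, since driving Schaffer axons at 1 Hz while holding the cell at −40 mV would reproduce a standard LTD protocol. However, that requires a substantial share of the tested axons to fire with each flash. Such leakage should appear in the staining and as short-latency, flash-locked currents, so it is unlikely if both are clean. Depolarisation alone is covered provided the time-matched controls receive the same step.

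The result would therefore support the conclusion that optogenetic activation of astrocytes, paired with modest postsynaptic depolarisation, is sufficient to induce about 25% long-term depression at Schaffer–CA1 synapses without concurrent afferent stimulation. Induction would not require GABA-A receptors or, to the extent they are blocked, MCPG-sensitive metabotropic receptors. It would not establish that astrocytes are necessary for ordinary LTD or identify the mediator, since ChR2 is an artificial ionic stimulus. Repeating the protocol in AP5 would test the plausible involvement of NMDA receptors.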